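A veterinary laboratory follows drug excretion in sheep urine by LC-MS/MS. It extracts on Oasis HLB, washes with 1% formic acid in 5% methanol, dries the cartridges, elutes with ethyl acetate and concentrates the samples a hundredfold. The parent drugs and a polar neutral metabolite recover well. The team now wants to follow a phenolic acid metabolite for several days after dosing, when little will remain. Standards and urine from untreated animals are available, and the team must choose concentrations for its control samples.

**Question 1. What recovery should the team expect for the new metabolite?**

It should provisionally allow for about 10%. With an acid wash and ethyl acetate, HLB can lose nearly all of some phenolic acids while other compounds are unaffected, so borrowing the parent drugs' recovery could be tenfold too optimistic. Bond Elut Plexa may give full recovery, yet lose most of the polar neutral. These are rough guides with a slim basis, and acidity alone does not predict failure. Sheep urine needs its own test.

**Question 2. How should the team choose its extraction?**

First, it should pool the urine and test all analytes on at least two sorbent chemistries. Each requires blanks, three aliquots spiked before extraction and three spiked afterwards. This comparison matters most.

Second, it should calculate recovery (%) = 100 × pre-extraction spike area / post-extraction spike area. A labeled analog is needed if the blanks contain the analyte, and values well beyond 100% point to interference.

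Third, it should analyze the load effluent, the wash and an extra elution with methanol or ammoniated methanol. Analyte in either of the first two was not held well enough, while analyte in the third was left behind by ethyl acetate.

Fourth, it should address major losses with another sorbent or eluent. HLB may still work with a methanolic or basic one. If a compromise is unavoidable, the analytes needing the greatest sensitivity take priority, and poorly recovered ones get their own labeled standards. Larger spikes cannot help the late samples from dosed sheep.

**Question 3. What remains before control concentrations are set?**

The team should increase the wash methanol five percentage points at a time, staying below the strength at which any analyte falls. Weak bases can wash out early. It should then verify low-concentration precision and determine the matrix factor (post-extraction spike area / solvent standard area) in dilute and concentrated urines. Hundredfold concentration can suppress most of the signal despite complete recovery.

Control levels follow from recovery multiplied by matrix factor. If each were 0.1, for example, only a hundredth of the solvent response would remain.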